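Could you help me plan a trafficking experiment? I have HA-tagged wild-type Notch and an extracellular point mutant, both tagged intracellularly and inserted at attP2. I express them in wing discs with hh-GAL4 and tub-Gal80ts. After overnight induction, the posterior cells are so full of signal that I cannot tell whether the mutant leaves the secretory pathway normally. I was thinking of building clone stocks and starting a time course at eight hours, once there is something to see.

Use your existing stocks and induce for just two hours. That can already give detectable Notch in single, well-separated posterior cells, so you should not need clones. The protein is then still in the endoplasmic reticulum (ER), giving you a defined starting point. By eight hours, old and new molecules would be mixed along the route.

1. Rear both genotypes at 18 °C, and transfer them together to 29 °C for two hours.
2. Dissect and fix some larvae straight away. Put the rest back at 18 °C, and fix batches one, two and four hours later.
3. Stain for HA and scan the posterior compartment at high magnification, using the anterior as your background reference. Look for occasional labelled cells among dark ones. Image their whole height, because apical sections can miss the early signal.
4. Tune the pulse. If labelled cells run together, shorten it. If a thorough search finds none, extend it.
5. Verify each location. At the start, expect Calnexin-positive puncta around the nucleus, which can resemble endosomes. At one hour, look for overlap with Golgin84 apical to the nucleus. At two hours, expect the entire apical membrane, with endogenously tagged Notch as a reference. At four hours, also check Rab5, Rab7 and a DNA stain for endosomal and nuclear signal.
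6. Confirm that wild type progresses in this order, then compare the mutant. Staying in the ER while wild type reaches the surface would indicate a gross export defect.

Do not count a missing subapical honeycomb as a defect, since that pattern takes much longer induction. Nuclear HA suggests cleavage, although target genes may remain undetectable.

The timings are qualitative, apply at 18 °C and rest on few constructs, so let your wild type calibrate them. Similar results for the two proteins would not exclude a modest difference in rate.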